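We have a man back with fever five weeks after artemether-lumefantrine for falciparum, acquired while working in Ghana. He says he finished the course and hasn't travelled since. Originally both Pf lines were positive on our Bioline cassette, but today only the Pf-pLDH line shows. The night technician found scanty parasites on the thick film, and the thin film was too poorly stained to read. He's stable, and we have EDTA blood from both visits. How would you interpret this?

My best bet is a non-falciparum infection, particularly relapsing Plasmodium ovale acquired in Ghana. Artemether-lumefantrine leaves hypnozoites untouched, and five weeks fits. P. malariae is also possible. On the Bioline P.f/P.f/P.v, both can trigger the Pf-pLDH line alone, probably because their pLDH resembles falciparum's. This may not hold everywhere, so record "malaria positive, species unresolved" until you've checked by films or PCR.

Recrudescent falciparum comes next, especially if he took his doses without fatty food. However, his original parasites produced HRP2, so I'd expect that line again. A surviving hrp2/3-deleted minority clone is less likely.

Make fresh thick and thin films today, stain with 3% Giemsa at pH 7.2 for 45 to 60 minutes, and get a count. Look for enlarged, oval, stippled red cells for ovale, or band forms for malariae. Send both EDTA samples for species PCR covering falciparum, malariae, vivax and both ovale species. Pursue genotyping and deletion testing only if today's contains falciparum.

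Treat now, after checking haemoglobin, platelets, creatinine and glucose. If the species remains uncertain, use a full ACT course, which covers the blood stages of all these possibilities. I'd favour dihydroartemisinin-piperaquine or artesunate-pyronaridine, though repeating artemether-lumefantrine with food is acceptable after 28 days. Any severe feature calls for intravenous artesunate.

Request G6PD testing today. If ovale is confirmed and activity is normal, add primaquine at 0.25 to 0.5 mg/kg daily for 14 days. Repeat films on days 3 and 28, or sooner if he worsens.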